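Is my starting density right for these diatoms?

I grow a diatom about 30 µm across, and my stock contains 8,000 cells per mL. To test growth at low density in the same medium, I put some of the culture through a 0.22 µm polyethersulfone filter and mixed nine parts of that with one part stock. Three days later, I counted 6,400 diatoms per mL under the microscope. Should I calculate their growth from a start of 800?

Yes, use 800. Carryover matters when you count prokaryotes diluted with fresh coastal filtrate, which commonly holds about a tenth of the original cells (9-15% with polyethersulfone, and different amounts with other membranes). Those are especially small cells, with a different taxonomic mix from the ones retained. Your diatoms are over a hundred times wider than the rated pores, so an intact filter stops them, and any bacteria that pass are not in your count. Growth is ln(6,400/800)/3, or about 0.69 per day.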